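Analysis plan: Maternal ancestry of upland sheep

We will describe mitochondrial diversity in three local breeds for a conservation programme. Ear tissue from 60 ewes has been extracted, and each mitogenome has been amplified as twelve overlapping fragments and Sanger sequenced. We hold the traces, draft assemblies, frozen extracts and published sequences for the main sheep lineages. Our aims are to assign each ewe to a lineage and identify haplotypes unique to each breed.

Before calling any haplotype unique, we will map its extra variants and missing lineage markers onto the PCR fragments. Mitochondria pass on their DNA without recombination, so a change of lineage at a fragment boundary suggests that two animals contributed.

Such conflicts will trigger fresh PCRs from the frozen extract on both sides. We will read the entire outlying fragment with its overlaps, plus lineage-distinguishing sites in at least one other fragment, and in all eleven where DNA is plentiful. Repeating only the outlier would be insufficient. Although it is usually the misplaced piece, it may be all that the assembly contains of the intended ewe.

Each new sequence will be classified independently. An outlier that converts to the reconfirmed majority lineage will be replaced whole. If it holds and the majority converts, that ewe will be completely resequenced. Novel variants will count once both sides reproduce within one lineage, while two persisting lineages will prompt tests for contamination or nuclear copies.

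We will then recheck markers and overlaps and examine likely donors for reciprocal errors. Exchanges between close maternal relatives or poorly described lineages may remain invisible.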